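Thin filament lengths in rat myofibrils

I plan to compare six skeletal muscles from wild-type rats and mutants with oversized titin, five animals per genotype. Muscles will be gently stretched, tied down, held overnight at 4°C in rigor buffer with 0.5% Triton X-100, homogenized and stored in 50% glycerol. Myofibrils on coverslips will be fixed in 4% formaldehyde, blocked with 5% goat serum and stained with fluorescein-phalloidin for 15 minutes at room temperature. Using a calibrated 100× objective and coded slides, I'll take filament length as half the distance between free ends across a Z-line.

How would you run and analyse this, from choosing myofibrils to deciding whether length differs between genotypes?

Phalloidin reports accessible F-actin, so I first need to know whether a fluorescent edge is really a filament end. In short sarcomeres, opposing filaments meet or overlap, hiding their tips. Oversized titin should make the mutants more compliant, so the same gentle stretch may give different sarcomere lengths. That could mislead me if I measured poorly separated tips, but a clear dark H-zone lets me exclude those cases.

I also wonder whether formaldehyde could shrink the filaments or alter staining. To mimic a 0.1 μm difference, shrinkage would have to differ between genotypes by roughly 10%. I would expect at most a few percent in attached rigor myofibrils, largely shared by both groups. Nebulin can slow phalloidin binding along the filament, so a short stain may be uneven, but the tips remain accessible. Measuring the outer edges should therefore work. If the mutation has no effect, those edges will stay equally far apart across the Z-line, and extra stretch will simply widen the H-zone.

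I would go ahead, processing both genotypes together and choosing about ten straight, single, well-focused myofibrils per muscle per rat, each with several consecutive sarcomeres showing clear H-zones. I would confirm Z-lines by phase contrast, take unsaturated axial intensity profiles, locate each free end at half its local edge height, and halve the span. I expect roughly 1.0–1.3 μm, depending on the muscle. I would also record sarcomere length and compare genotypes over a shared range. After averaging to one value per muscle per rat, I would fit genotype, muscle and their interaction, with rat as a random effect, adjusting the six within-muscle comparisons for multiplicity. I would call lengths different where the adjusted interval excludes zero, and effectively unchanged only where it excludes a preset meaningful difference, such as 0.1 μm.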